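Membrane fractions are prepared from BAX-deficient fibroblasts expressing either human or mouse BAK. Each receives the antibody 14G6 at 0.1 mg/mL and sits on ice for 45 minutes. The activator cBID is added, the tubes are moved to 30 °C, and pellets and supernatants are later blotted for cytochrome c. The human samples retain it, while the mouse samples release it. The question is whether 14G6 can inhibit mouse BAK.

Begin with what the blot records. BAK that is free when cBID arrives can activate, lose its conformational epitope and release cytochrome c irreversibly. Protection therefore depends largely on the fraction already bound at that moment.

Call that fraction f, and let C be the concentration of antibody binding sites, assumed to be in excess. Free BAK is captured while bound BAK escapes, so

df/dt = kon × C × (1 − f) − koff × f.

Setting this to zero gives the plateau C/(C + KD), where KD = koff/kon. Starting with nothing bound,

f(t) = [C/(C + KD)] × [1 − exp(−(kon × C + koff) × t)].

Since exp(−3) is about 0.05, reaching 95% of the plateau takes 3/(kon × C + koff).

Low occupancy can thus mean either a low plateau or too little time. Human BAK can load on ice while a slower ortholog barely starts, possibly because a loop must move to expose its epitope. Warming after cBID is added speeds binding but also starts activation. Hence the warming must come first.

1. Pre-incubate both species with 0.1 mg/mL antibody for 30 minutes at 30 °C, alongside matched tubes on ice.
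2. Sample for native gel shift, then add cBID. Binding and protection should increase together.
3. Include warmed samples without cBID, with and without antibody, because heat can activate BAK.
4. If protection is partial, extend the time until binding levels off, then raise C. This IgG dose supplies about 1.3 µM sites, so a KD near 1 µM leaves nearly half the target free however long you wait.
5. Judge reactivity only now, and report it with the pre-incubation conditions.

Constants from soluble protein at 25 °C are rough guides for membranes and do not apply on ice. The loop explanation is unproven, and the evidence covers only this antibody, so verify binding directly.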